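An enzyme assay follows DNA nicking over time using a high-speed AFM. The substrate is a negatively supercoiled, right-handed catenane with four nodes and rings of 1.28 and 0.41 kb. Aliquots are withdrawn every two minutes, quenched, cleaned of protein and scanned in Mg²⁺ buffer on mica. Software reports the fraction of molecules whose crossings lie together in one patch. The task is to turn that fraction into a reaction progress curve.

Each image records a molecule after adsorption, which conserves ΔLk = ΔTw + Wr in closed rings but converts most plectonemic writhe into twist. Right-handed linking adds positive writhe, folding nicked rings while negatively supercoiled ones resist. Clustering should therefore rise with nicking, although intuition predicts a fall.

If f is the nicked fraction, the clustered fraction is approximately C = fN + (1 − f)S, where N and S come from fully nicked and supercoiled standards. Hence f = (C − S)/(N − S). Support comes from one geometry, so confirm that N exceeds S and check f by gel.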